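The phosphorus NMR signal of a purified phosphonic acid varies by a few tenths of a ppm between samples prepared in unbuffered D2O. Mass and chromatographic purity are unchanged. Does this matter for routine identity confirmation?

No, a few tenths of a ppm is normal for a phosphonic acid in unbuffered D2O. The phosphorus shift depends on protonation state, so small differences in concentration, residual acid or counterion move it. Temperature and referencing also contribute. With unchanged mass and purity, one phosphorus resonance and a matching proton spectrum, you can accept the identity and report the shift with its solvent.

If you need a tighter number for a specification, fix the concentration, temperature and referencing, and control the pD well away from the pKa values. For many simple phosphonic acids, 100 mM deuterated acetate near pD 4.5 works with 5 to 10 mM sample. Avoid phosphate buffer, which adds its own signal.

Should a batch ever be questioned, mix it with roughly equal authentic material in one tube. Both then experience the same conditions and should give a single sharp peak in the proton-decoupled spectrum.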